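In recombination-proficient haploid *Schizosaccharomyces pombe*, nearly every cell survives efficient I-SceI cutting beside gal1, about 50 kb from a dispensable chromosome end. This happens in unique sequence, without supplied donor DNA or telomere repeats to seed a new end. Survival assays assume such breaks kill, so an active nuclease looks inactive there.

**How do the cells survive?**

Survivors lose about 20 kb inward from the cut and join a DUF999 family repeat there to another copy. This recombination likely explains the high survival. The chromosome may acquire a new end, or keep its own by single-strand annealing between repeats flanking the break. If annealing is responsible, flanking repeats matter more than nearness to an end.

**Where should I cut for a survival assay?**

Put the target site in the lys1 5′ UTR, 10 kb from the chromosome I centromere. With an anhydrotetracycline-inducible enzyme, use 9 μM inducer. Cutting there greatly reduces survival, although roughly a quarter of cells can still form colonies.

**How do I check another site?**

For any other site, induce a known active enzyme. Measure early cutting by qPCR across the site, normalized to an uncut locus. Count colonies with and without inducer, including no-enzyme and no-site controls. If most sites are cut but plating stays near normal, change the site or readout. If counts fall sharply only with both enzyme and site, survival is usable. Little apparent cutting is inconclusive, because rejoined sites look uncut; check induction and repeat. This detects the problem without identifying the repair route.

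**What if I must keep a terminal site?**

Measure cutting by Southern blot, or score loss of a marker immediately distal to the cut. For hph+, induce without selection, then replica-plate onto 100 μg/ml hygromycin alongside a no-enzyme control. A marker beyond the distal repeat could be retained and hide cutting. Calibrate marker loss or survival against measured cutting before ranking enzymes.

**When is survival the right readout?**

This rescue is established at the gal1 site, which lies between direct repeats. Other ends, and internal sites between repeats, may also heal, so search tens of kilobases on both sides. Survival should report cutting where both repair routes would delete an essential gene, such as one between the cut and the first inward repeat, unless telomere repeats adjoin the cut. Choose lys1 when you can, and check any other site before trusting survival.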